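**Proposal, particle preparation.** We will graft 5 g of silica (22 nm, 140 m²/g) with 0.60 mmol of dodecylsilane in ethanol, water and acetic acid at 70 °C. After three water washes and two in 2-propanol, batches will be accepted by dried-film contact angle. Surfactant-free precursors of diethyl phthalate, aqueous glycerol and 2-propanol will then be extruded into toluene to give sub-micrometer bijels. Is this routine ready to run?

**Review.** The work-up ends after a fixed number of rinses, and its success is judged on a dried specimen. Rinsed surfaces can carry the influence of a reaction medium into later solvents, and an acceptance test protects you only if it responds to that influence.

In this case, the acetic acid will leave the third wash near pH 3, which affects particle charge even in alcohol. Your silane dose corresponds to 13% functionalization, so expect pores around 10 µm. Contact angles shift by only about 5–15° between pH 3 and 9, so the batch could pass inspection, and you would probably blame the extrusion.

One addition is needed before I can approve this. After the third wash, titrate the aqueous dispersion to a measured pH of 8 with 0.1 M NaOH, and then do the two alcohol exchanges. Avoid overshooting, as silica dissolves above pH 10. The more ionized particles give domains about ten times finer. This is an empirical finding with no proven mechanism, and it runs against the argument that charge hinders adsorption.

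Please also record that final aqueous pH for every batch. In 2-propanol, confirm that the particles remain near their primary size and have a more negative electrophoretic mobility than an untitrated aliquot, even if only modestly so.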